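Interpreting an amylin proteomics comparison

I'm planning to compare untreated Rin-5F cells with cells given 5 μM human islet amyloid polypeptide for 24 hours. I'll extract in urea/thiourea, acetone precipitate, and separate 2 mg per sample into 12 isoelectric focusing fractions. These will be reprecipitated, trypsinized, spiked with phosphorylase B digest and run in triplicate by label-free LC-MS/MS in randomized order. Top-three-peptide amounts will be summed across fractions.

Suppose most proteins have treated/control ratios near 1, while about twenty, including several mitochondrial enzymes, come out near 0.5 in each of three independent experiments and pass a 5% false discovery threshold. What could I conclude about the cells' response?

Let's follow one mitochondrial enzyme from the cell to the detector. Its cell spends 24 hours with aggregating peptide, long enough for synthesis and degradation to change its level. Urea and thiourea then unfold it and largely stop that biology. Afterwards it is precipitated, focused, precipitated again and digested, and we could lose some at each transfer.

Could uneven recovery or detection give us 0.5? Losses common to both samples cancel in the ratio. Summing fractions largely handles movement between neighbours, the phosphorylase B spike corrects for instrument response, and randomized order guards against drift. The spike cannot see earlier losses, but a poorly recovered pellet would lower many proteins from that fraction and vary between preparations. We would need a twofold loss of the same twenty proteins, only in treated samples, three separate times, while the rest stayed near 1. That is unlikely, and we can check that the twenty do not all come from one fraction.

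Now let's ask which cells we harvested. At 5 μM, some may be injured or detach, so our sample mostly represents those remaining at 24 hours. Loading equal protein removes the effect of simply having fewer cells, and wholesale leakage or breakdown should disturb far more than twenty proteins. Cell loss is therefore a poor explanation for such a selective pattern.

We can conclude that treatment reproducibly lowers a specific set of proteins, including several mitochondrial enzymes, to about half their usual share of extractable protein, while most of the measured proteome holds steady. That makes altered mitochondrial metabolism a reasonable hypothesis. It does not yet tell us whether respiration falls, or whether the changes cause or follow injury. We would next see whether other mitochondrial proteins stayed level, confirm a few hits by immunoblotting unfractionated lysate, and measure respiration over a time course.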